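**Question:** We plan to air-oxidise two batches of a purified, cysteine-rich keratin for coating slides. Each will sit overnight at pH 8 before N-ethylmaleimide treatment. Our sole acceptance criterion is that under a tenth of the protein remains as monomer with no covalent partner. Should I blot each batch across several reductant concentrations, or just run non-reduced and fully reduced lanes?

**Best answer:** Your assay sorts molecules into attached and unattached, and a yes-or-no score stops changing once its minimum requirement is met. With cysteine-rich proteins, one disulfide probably gives the same score as several. Two samples can thus look completely oligomeric while differing in crosslinking, which takes partial reduction to see.

That may well be true of your batches, but it cannot change whether they pass. Your criterion counts subunits with no covalent partner, and a subunit held by one bond is just as acceptable as one held by six. Partial reduction would release protein that you ought to count as attached.

Use the ordinary pair. Run the reduced lane to locate the monomer, transfer the whole gel, and judge each batch by the monomer's share of its non-reduced lane.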